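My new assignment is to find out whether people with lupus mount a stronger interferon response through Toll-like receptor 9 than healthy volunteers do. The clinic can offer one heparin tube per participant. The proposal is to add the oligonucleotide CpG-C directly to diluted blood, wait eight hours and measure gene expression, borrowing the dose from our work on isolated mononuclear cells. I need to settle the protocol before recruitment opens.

I can't assume that the isolated-cell response will carry over. In healthy adult blood collected in acid-citrate-dextrose and stimulated for six hours, CpG-C induces mainly inflammatory genes, without the interferon signature it produces in mononuclear cells. Labs disagree even about that setting, and patient blood in heparin could go either way. If the same thing happens here, both groups could look unresponsive and I would miss a real difference.

The small molecules R837 and R848 induce interferon genes in that citrated blood, but neither tests receptor 9. I need CpG-C, so I need a pilot.

I'll arrange samples from two patients and one healthy volunteer, and split each into diluted blood and isolated mononuclear cells. Both preparations get three CpG-C doses, a medium-only well and an R848 well. At eight hours I'll measure IFIT1, MX1 and IL1B by quantitative PCR.

The first two genes give my interferon score, and IL1B gives a separate inflammation score. I'll call a twofold rise over the person's own medium well a response. That baseline matters because interferon genes are often already raised in lupus. I won't attribute an IL1B rise to CpG-C until I have excluded endotoxin.

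I'll read the healthy blood with R848 first. If its interferon genes stay flat, I'll fix the assay before interpreting anything, using recombinant IFN-α to see whether the cells can respond to interferon at all.

If CpG-C induces those genes in blood, I'll adopt a dose that worked. If it fails in both preparations, I'll check the stock, dose and delivery.

That leaves the case where only isolated cells respond although R848 works in blood. Should the clinic require whole blood, another anticoagulant or a later harvest would be worth a second pilot, with no promise of success. Otherwise I'll try mononuclear cells first for the cohort.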